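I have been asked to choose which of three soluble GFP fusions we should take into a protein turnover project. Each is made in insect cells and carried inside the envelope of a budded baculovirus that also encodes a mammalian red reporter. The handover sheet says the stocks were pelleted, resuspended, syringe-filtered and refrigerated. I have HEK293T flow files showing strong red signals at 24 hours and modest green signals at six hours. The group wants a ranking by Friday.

Before I rank anything, I need to know whether the green signal reflects the fusions or their handling. These stocks met the syringe filter after concentration, which can remove much of their ability to deliver protein with little effect on the reporter. The strong red signal therefore cannot reassure me, and I could end up rejecting a good fusion. There is no established loss factor with which to correct the files.

I will remake all three. After clarifying at 4,000 × g for 10 minutes, I will put the dilute supernatants through 0.45 µm PVDF, pellet at 80,000 × g for 90 minutes, and resuspend gently in ice-cold sterile PBS. Then I will aliquot directly, working aseptically and culturing samples for contamination.

Each titre, in units per mL, will be 0.1 times the cell count divided by the millilitres giving 10% red cells. I can then rank six-hour green fluorescence at matched, non-saturating units per cell. I will tell the group that the choice must wait for those measurements.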